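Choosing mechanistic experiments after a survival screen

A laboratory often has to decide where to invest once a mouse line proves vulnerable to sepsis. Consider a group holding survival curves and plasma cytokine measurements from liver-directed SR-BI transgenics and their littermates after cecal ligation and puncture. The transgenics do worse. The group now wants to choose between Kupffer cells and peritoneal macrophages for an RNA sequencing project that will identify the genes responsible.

Establish whether steroid replacement rescues the line before sequencing either population. The mouse adrenal relies on HDL for its cholesterol reserve. An SR-BI-rich liver probably intercepts this supply, so a gland with hardly any transgene expression can enter sepsis almost devoid of lipid. Macrophage differences could then reflect too little corticosterone and be mistaken for direct immune effects.

Begin with histology. Collect adrenals from about five mice per group, at baseline and 24 hours after surgery. Stain cryosections with Oil Red O and calculate 100 × droplet area / cortical area. Sections may be nearly blank, so counterstain to outline the cortex and include wild-type tissue in every batch. Plasma HDL cholesterol is an unreliable proxy.

Next, measure corticosterone during sepsis in about eight mice per genotype. The benchmark is the septic wild-type level, because a deficient gland can still raise its output.

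Then run a survival experiment in which every genotype has a steroid arm and a vehicle arm. Allow about 17 mice per arm for a large rescue, and more for a genotype-by-treatment interaction. The vehicle is saline containing 3% dimethyl sulfoxide, injected subcutaneously at 20 mL/kg. Treated mice receive 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate in it immediately after surgery, then half doses daily for four more days. Add a glucocorticoid-only arm to learn whether that suffices.

Most importantly, read each treated arm against vehicle-treated mice of the same genotype. Steroids can reduce control survival, making genotypes look alike without rescuing anything. They also suppress inflammation directly, so a benefit implicates the adrenals only when lipid and hormone measurements agree.

If they agree, include steroid-replaced groups in any sequencing design. If survival does not improve, other mechanisms take priority. Support for this approach is narrow, covering males with early, antibiotic-treated sepsis, so repeat these checks for each line.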